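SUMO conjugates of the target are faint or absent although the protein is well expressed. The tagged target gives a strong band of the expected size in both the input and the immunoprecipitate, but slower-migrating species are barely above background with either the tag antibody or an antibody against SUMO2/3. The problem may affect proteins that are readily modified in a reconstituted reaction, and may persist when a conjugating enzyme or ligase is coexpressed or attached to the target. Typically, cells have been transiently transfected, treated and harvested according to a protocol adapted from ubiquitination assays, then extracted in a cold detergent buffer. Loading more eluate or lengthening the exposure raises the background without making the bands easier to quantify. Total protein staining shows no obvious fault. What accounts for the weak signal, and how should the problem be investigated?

The likeliest cause is deconjugation during extraction. SUMO proteases remain active in cold detergent buffer and escape standard inhibitor cocktails, so conjugates disappear however efficiently they were made. Lyse directly in 1% SDS with 20 mM fresh N-ethylmaleimide (NEM), boil, sonicate, and dilute tenfold into Triton buffer containing NEM before immunoprecipitation.

Three other causes are worth considering:

- Proteasome inhibitor treatment may have been carried over from the ubiquitination protocol. MG132 traps SUMO2/3 on other proteins and can deplete the free pool, which is probably why it can lower modification even with a ZNF451 ligase module fused to the target. The effect varies between systems, so omit it unless the comparison below shows that it helps.
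- Conjugates may be discarded with the chromatin or insoluble pellet. Solubilise in SDS before clearing.
- The overexpressed target may outstrip the SUMO supply. Use less target plasmid and coexpress SUMO2.

To distinguish these, compare the original and denaturing extractions, each with and without any pretreatment, and retain the pellets. Blot the inputs for SUMO2/3 on a gradient gel that retains free SUMO. Rescue by denaturation indicates extraction losses, with signal in the original pellet pointing to insolubility. A heavy smear with little free SUMO suggests depletion.

If the signal remains weak, coexpress His-SUMO2, purify on nickel resin in 6 M guanidine, and blot for the target, since the modified fraction is often only a few percent. Confirm candidate bands by their loss after SUMO E1 inhibition.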